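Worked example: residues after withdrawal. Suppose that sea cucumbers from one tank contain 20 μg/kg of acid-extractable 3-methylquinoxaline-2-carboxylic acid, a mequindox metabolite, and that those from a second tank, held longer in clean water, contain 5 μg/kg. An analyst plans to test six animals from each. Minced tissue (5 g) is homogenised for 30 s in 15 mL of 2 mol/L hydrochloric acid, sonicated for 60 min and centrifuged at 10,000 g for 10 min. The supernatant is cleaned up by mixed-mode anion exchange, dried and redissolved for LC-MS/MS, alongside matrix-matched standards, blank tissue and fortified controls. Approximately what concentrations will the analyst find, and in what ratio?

I start with the amounts: 5 g of tissue holds 100 ng of extractable metabolite in the first case and 25 ng in the second. Since these are already defined as acid-extractable, any permanently bound residue lies outside the calculation.

In the acid, I wonder whether the calcareous ossicles could neutralise enough to spoil extraction. There are 30 mmol of acid, which would take 1.5 g of calcium carbonate to exhaust. Even a rough allowance of a few percent of tissue weight leaves a large excess, with some foaming. The quinoxaline acid should tolerate the sonication. On centrifugation, some dissolved metabolite remains in the wet pellet, perhaps a tenth or so, but that fraction should be the same for both tanks.

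The cartridge deserves more thought. In strong acid the carboxyl group is not ionised, and chloride is abundant, so anion exchange cannot capture the molecule during loading. Would it run straight through? A mixed-mode polymer also retains aromatic compounds by reversed-phase interaction, which can hold it until a neutral or mildly basic wash ionises it and engages the exchanger. Acidified organic solvent then releases it. Serious breakthrough is therefore unlikely with the usual sequence, and the fortified controls would reveal it. These nanogram quantities are far too small to saturate the sorbent themselves.

The compound is not appreciably volatile during gentle drying. Small losses on redissolving should again be proportional, and matrix-matched standards compensate for ion suppression. Standards spiked after extraction would not correct preparation losses, but the fortified controls measure those.

I expect about 20 and 5 μg/kg after recovery correction, a ratio of about 4:1. Without correction, an illustrative recovery of 80 to 90% would give roughly 16 to 18 and 4 to 4.5 μg/kg, with the same ratio.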